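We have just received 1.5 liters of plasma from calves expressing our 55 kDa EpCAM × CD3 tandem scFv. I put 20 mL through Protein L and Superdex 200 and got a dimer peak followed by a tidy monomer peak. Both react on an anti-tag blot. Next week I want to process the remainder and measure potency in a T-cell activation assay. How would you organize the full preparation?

The standard route of Protein L followed by sizing assumes that nothing bovine survives capture, and with plasma that assumption is unsafe. Despite the binding charts, IgG can carry over, along with albumin–product complexes and a kappa-chain species near 50 kDa that hides under the monomer peak. Your tag blot would not identify these contaminants. The essential additions are steps 3 and 6.

1. Precipitate at 50% ammonium sulfate saturation and redissolve in PBS. This keeps most product and sheds most albumin. At 30%, expect to lose over half your product.
2. Bind to Protein L, wash, elute with acid, neutralize and exchange into PBS at pH 7.2.
3. **Run the eluate through Protein G and keep the unbound material.** Because your molecule has no Fc, it should pass while bovine IgG sticks. Try an aliquot first, and skip this step if the product binds. Protein A tends to remove less bovine IgG and can capture VH3 fragments.
4. Measure bovine IgG by ELISA on both sides of that column. Removal is 1 − (IgG mass after / IgG mass before). Check product recovery as well.
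5. Resolve aggregates, dimer and monomer on Superdex 200. Albumin complexes mainly appear in earlier fractions. Do not count on recombinant Protein G to remove them, as it usually lacks the albumin-binding domain.
6. **Inspect fractions before pooling.** Load about 500 ng each on nonreducing 8% gels and silver-stain to distinguish 50 from 55 kDa. In reduced samples, disulfide-linked light chains shift to about 25 kDa and intact product does not. Blot for albumin and product, since they run close together unreduced.
7. Combine the least contaminated monomer fractions, avoiding the dimer shoulder.

Experience across constructs is limited, so let these assays guide you. If kappa chains persist, test for activation with EpCAM-negative targets. Low-salt running buffer is an unproven remedy and may cost much of your signal.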